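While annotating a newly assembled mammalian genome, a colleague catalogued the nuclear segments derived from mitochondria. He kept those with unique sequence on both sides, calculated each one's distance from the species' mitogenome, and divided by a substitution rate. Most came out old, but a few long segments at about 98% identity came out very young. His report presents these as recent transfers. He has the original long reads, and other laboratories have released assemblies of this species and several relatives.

The young dates are premature, because the report never tests the bases inside those segments. Unique flanks vouch only for location. Mitochondrial reads greatly outnumber reads from any one nuclear locus, and they may displace its sequence during assembly or polishing. An insertion at about 90% identity can thus emerge at 98%, with a fifth of its proper age. This cause has not been directly demonstrated, and most loci are consistent between assemblies, so each candidate deserves a test before it is accepted or discarded.

The essential revision is a table of identity by locus and assembly. He should find each orthologue through its flanks and align every copy to a single mitogenome, repeated end to end to cover the circular junction. True orthologues should give nearly the same value. One that exceeds the others by several points is suspect, particularly when closely related populations give the lower figure.

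Where copies disagree, or no second copy exists, he should rebuild the segment from raw long reads anchored in its flanks. Anything left uncorroborated should be listed as unverified and possibly much older.

Next he should set age limits using several genomes, as introgression and assembly errors can distort any one. A shared insertion precedes the species' split. An empty site suggests a later arrival, but only if the flanks actually meet.

He can then date confirmed sequences, using alignments longer than 150 bp outside the control region. For those above 80% identity and under about 10 million years old, the age is (1 − f) × T. Here T is the age of the clade's reconstructed ancestral mitogenome, and f is the fraction of ancestral-to-modern differences at which the insertion matches the modern base. Overwritten sequence corrupts this calculation too. Older copies take K/(Vmt + Vnuc), with K the Kimura distance to mtDNA and Vnuc about 2.2 × 10⁻⁹ per site per year. Vmt is that segment's distance divided by twice the divergence time, averaged across species pairs.

Finally, he should give ranges, checked against the limits and a mitochondrial tree. A transfer can credibly be called recent when independent sequences agree and close relatives have the empty site.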